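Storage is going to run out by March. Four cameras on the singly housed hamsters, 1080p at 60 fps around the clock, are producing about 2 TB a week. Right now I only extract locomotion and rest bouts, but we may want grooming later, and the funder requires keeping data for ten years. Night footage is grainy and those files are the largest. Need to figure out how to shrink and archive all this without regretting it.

I'd keep continuous video, but crop it to the cage, lightly denoise it and re-encode it as H.265 at 30 fps. That is plenty for locomotion, rest and grooming bouts, though individual paw strokes benefit from 60 fps. Keep the resolution, since paws are small. A five to tenfold reduction is plausible, taking you from about 100 TB a year to 10 to 20, but measure it on your footage.

In ffmpeg, start with libx265, the medium preset, CRF 24 and the hqdn3d filter at its defaults. If encoding can't keep up with four cameras, use hevc_nvenc on an NVIDIA card and accept somewhat larger files. The night files are big because grain compresses badly, so add diffuse infrared lighting and lower the camera gain. Avoid compressing nights harder, as that is when hamsters do most.

Before deleting anything, encode a few day and night clips containing grooming at CRF 20, 24 and 28. Compare distance and rest bouts against the originals sampled at the same frame rate, and have someone score grooming in each version. Choose one step better than the smallest that passes. If paws smear, reduce the denoising first. Then convert new recordings automatically and work through the backlog, checking that each file decodes and has the right duration.

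Keep two copies in separate places, ideally institutional tape plus a cold cloud tier. The latter runs roughly $12 to $25 per TB per year, with retrieval extra. Store hourly files with checksums, timestamps, animal IDs, calibration and tracking output, and test a restore yearly. Also keep an untouched day and night hour per camera each week for validating future methods.

Ask the funder now, in writing, whether compressed video counts as the retained data. If it doesn't, send the originals to tape and work from the small copies. If it does and space is still tight, reduce long, confirmed rest periods to a few frames per second.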